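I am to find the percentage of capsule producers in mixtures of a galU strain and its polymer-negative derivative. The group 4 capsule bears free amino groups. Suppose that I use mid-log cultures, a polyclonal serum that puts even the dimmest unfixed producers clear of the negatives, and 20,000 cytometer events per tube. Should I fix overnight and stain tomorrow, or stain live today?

My instinct is to spare the antigen any chemistry, and I ought to question that. Detection often needs only a small, durable part of a target, so a treatment can be shunned for nothing. With deep-rough cells, shunning it can even cost signal. Polyclonal binding can survive dilute formalin, while live staining may be weak and erratic, probably because unanchored capsule washes off. If I wanted capsule per cell, I would fix first.

But I am counting heads. A producer would have to fade into the negative population to be miscounted, and with this serum even the dimmest stay outside it. Mine may well shed capsule, and the percentage will be the same.

I'll stain live today, set the gate on the polymer-negative strain, and report the fraction above it.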